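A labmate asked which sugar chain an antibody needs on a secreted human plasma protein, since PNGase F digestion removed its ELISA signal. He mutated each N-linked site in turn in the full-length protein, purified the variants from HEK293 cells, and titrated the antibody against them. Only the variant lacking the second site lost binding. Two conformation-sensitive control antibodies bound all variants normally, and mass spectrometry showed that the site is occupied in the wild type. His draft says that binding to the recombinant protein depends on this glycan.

Keep the conclusion as he has written it. Extra confirmation is needed when a glycan has been assigned using fragments, because a subunit can conceal a reactive domain, and an isolated domain can bind through a sugar that the complete molecule does not require. His mutations were all made in the full-length protein, so no fragment stands between the measurement and the claim. He also covered every site, and the controls argue against misfolding. He can present the titration curves and submit the draft without building a domain panel.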